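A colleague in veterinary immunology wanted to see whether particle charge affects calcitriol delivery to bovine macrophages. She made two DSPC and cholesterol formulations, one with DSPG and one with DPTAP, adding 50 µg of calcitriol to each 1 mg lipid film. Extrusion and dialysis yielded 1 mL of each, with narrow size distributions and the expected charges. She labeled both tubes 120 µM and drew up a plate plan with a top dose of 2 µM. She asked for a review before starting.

The labels assume complete retention and are likely to be about fifty times too high. Both formulations are built on saturated DSPC, which in cholesterol-containing liposomes loses about 98% of the calcitriol by the end of dialysis. This happens with either charge. Her particle measurements could not have warned her, since loading makes little difference to size, polydispersity or zeta potential.

First, she should rebuild both formulations around DOPC. Her question does not call for a rigid membrane, and this unsaturated lipid retains about 60% with either DSPG or DPTAP, so her charge comparison is preserved.

Second, she should forecast the concentration using µM = 2.4 × input (µg) × retained fraction / final volume (mL). That puts the existing tubes near 2.4 µM and their replacements near 72 µM.

Third, she should test the plate plan against those values. Her top dose would require over 80% of each well to be DSPC suspension. With DOPC it requires about 3%, though she must still check that the macrophages tolerate that much lipid.

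Fourth, she should reserve material before extruding and after dialyzing, then determine calcitriol and lipid by reversed-phase chromatography. Loading efficiency is 100 × (final drug concentration × final volume) / (initial drug concentration × initial volume). Comparing it with lipid recovery will show whether she lost drug alone or whole vesicles.

Fifth, she should label and dose each batch from that measurement. Poorly loaded batches differ so much that an accidental difference in content could pass for an effect of charge. Each formulation needs its own empty control at equal lipid, with free calcitriol as the reference.

The expected percentages have not been widely replicated and may differ at her cholesterol level or dialysis conditions, which her assay will reveal. Drug retention during storage is unknown, so older tubes should be measured again.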